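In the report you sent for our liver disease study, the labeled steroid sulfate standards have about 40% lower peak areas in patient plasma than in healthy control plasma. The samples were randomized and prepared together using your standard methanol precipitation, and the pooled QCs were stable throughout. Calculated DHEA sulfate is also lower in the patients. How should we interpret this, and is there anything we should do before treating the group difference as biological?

Please treat the DHEA sulfate difference as provisional. The labeled standards were added equally, so their 40% drop indicates an analytical effect of patient plasma. Randomization and stable pooled QCs make drift unlikely, but cannot exclude this.

The likeliest cause is ion suppression from bile acids, bilirubin conjugates or phospholipids, which can rise in liver disease and remain after methanol precipitation. Poorer extraction recovery is less likely.

If DHEA sulfate was calculated against its own coeluting labeled standard, added before precipitation, the ratio should correct for either effect, so do not apply a further 40% correction. Bias is possible if another sulfate served as the standard, if a deuterated standard elutes slightly earlier, or if patient peaks approach the quantification limit. Lower DHEA sulfate is well recognized in advanced liver disease, so the finding may well hold.

We should first check those three points in the existing data, and plot standard area against bilirubin or bile acids if you can send them. Falling areas at higher levels would support suppression.

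The quickest experiment is to rerun about six extracts per group, including the worst affected, undiluted and diluted fivefold and tenfold. DHEA sulfate is usually abundant enough. If dilution-adjusted standard areas converge between groups while calculated concentrations stay within about 15%, suppression was present but properly corrected. If concentrations shift, the original values are suspect. We should also spike known DHEA sulfate into these individual plasmas, looking for 85 to 115% of the added amount in both groups. If the area gap persists, comparing standards added before and after extraction will reveal recovery losses.

Should the checks fail, we would reanalyze both groups with a matched standard, preferably carbon-13 labeled, and better separation or weak anion exchange cleanup. Standard addition is the fallback.

If they pass, you can treat the difference as real, accounting for age, sex, glucocorticoid use and albumin before attributing it to liver disease.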